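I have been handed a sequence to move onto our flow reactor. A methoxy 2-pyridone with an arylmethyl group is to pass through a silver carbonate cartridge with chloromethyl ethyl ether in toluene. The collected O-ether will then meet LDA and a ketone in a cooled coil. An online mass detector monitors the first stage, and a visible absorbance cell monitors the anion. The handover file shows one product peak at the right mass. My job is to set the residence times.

Before timing anything, I need to know what that peak is. The cartridge assumes that silver directs alkylation to oxygen, but this chloromethyl ether can go wholly to nitrogen instead. Both detectors would miss it. The isomers weigh the same, and the N-compound can form a wine-purple anion that gives no ketone adduct. I could maximise both signals and make nothing useful.

I will collect some effluent for HSQC. If the new methylene singlet belongs to a carbon near 91 ppm, I have the O-ether. If it falls at 71–78 ppm, as I suspect, the first stage needs replacing.

In that case I will remove the silver and try a flask reaction in dry DMF, using 0.3 M pyridone, 2 equivalents of DIPEA and 3 of the chloromethyl ether for 3 hours at room temperature. The reagent is volatile and carcinogenic, so everything stays in the hood. I hope for around 4:1 in favour of oxygen, but support for that is thin and I will measure it by NMR. Only purified, confirmed O-ether goes into the cold coil, and I will set residence times by adduct yield.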